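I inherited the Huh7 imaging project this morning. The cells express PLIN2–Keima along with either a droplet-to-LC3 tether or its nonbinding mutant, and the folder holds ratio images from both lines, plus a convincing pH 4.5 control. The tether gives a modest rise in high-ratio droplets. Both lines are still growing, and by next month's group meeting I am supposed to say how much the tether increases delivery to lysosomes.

I should measure Keima's sensitivity inside each line's lysosomes before quoting an increase. Forced lipid uptake can blunt acidification, hiding delivery preferentially in the tether line, however good the clamp looks. I'll add tagged LAMP1 and a lipid stain, score enclosure in three dimensions, and calculate (p − b)/(s − b), where p, b and s are the positive fractions of all, free and enclosed droplets. If s approaches b, I'll report enclosure itself. Evidence for this bias is limited, so s is my test. I'll also assay surface LAMP1 and medium triglyceride, since exocytosed droplets escape any count.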